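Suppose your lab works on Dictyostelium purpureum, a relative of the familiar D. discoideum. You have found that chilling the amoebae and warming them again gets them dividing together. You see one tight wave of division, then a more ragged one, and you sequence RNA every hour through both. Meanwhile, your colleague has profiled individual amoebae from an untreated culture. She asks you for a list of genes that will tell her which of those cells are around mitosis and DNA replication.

Most of you would reach for the tight wave. I want you to start with the hours just before the ragged one, and compare them with the growth period that follows the first division.

Here is why. In axenic D. discoideum, the first division after cold shock is a poor likeness of normal M/S expression. Also, a cell makes its transcripts before you see it split. So at three hours, as the first wave finishes, you are collecting growth transcripts. The M/S transcripts peak at five to seven hours, ahead of the division near eight. Call the first wave mitotic and the later lull G2, and you can turn your answer upside down.

Now, don't copy those hours. The evidence is slim even in that species, and blaming the cold is plausible but untested. You must find your own windows, which takes five steps.

First, mark the approach to your second wave as provisional M/S, mark the earlier growth period as the reference, and set aside the samples just after rewarming.

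Second, write each reliably detected gene as a percentage of its total normalized expression across time. If its peak is more than 1.5 median absolute deviations above its median, file it under its peak hour.

Third, cluster your colleague's cells independently and find markers, say with AUC over 0.8. You are looking for a cytokinesis group and a group rich in translation and oxidative phosphorylation.

Fourth, ask which hours share more genes with each group than chance predicts. Use a hypergeometric test, with genes measured in both experiments as your background. Let that decide the windows, even if an early hour has mitotic-sounding annotations.

Fifth, keep the genes that peak in your M/S window and are significantly above the reference.

Before handing over the list, see that it climbs before the second division, drops afterward and isn't crowded with ribosomal genes. Try for an independent check with a PCNA reporter. And warn her that late-G2 cells, including ones apparently stalled by lack of glucose, may score highly without dividing.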